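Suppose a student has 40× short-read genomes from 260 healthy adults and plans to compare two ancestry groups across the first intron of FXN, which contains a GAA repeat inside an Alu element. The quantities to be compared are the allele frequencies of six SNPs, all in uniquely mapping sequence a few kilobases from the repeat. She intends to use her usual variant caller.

**1. What would a quick short-read analysis get wrong in this intron?**

It could get GAA lengths wrong. Standard callers can mis-size or entirely miss longer normal alleles, even ones that fit within a read. Precise length comparisons there call for long-read amplicons from everyone.

**2. Does that affect her comparison?**

No. She is measuring well-mapped SNPs, which short reads genotype reliably. No repeat count enters her result.

**3. How should she proceed?**

She should run her usual caller, apply routine quality filters and compare the frequencies.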